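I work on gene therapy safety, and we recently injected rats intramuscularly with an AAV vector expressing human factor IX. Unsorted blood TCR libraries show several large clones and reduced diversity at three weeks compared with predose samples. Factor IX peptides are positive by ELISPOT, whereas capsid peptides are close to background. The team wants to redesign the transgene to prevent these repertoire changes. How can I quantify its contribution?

Before redesigning anything, sequence rats given a vector that expresses no transgene, alongside rats given your product. Keep the capsid, production process, dose, route and sampling days identical.

The preparation itself may account for much of the change. Bulk sequencing includes clones responding to any component, potentially even producer-cell material, whereas a capsid ELISPOT detects only one cytokine against the supplied peptides. Empty vectors can rival antigen-bearing ones, reducing diversity by about an order of magnitude. That expectation has a small, lentiviral evidence base, so your control must establish what AAV does.

Bring predose and postdose libraries to equal depth. Using clonotype proportions p, obtain D = exp(−Σ p ln p), and compare log10(D_post/D_pre) between groups with each rat as a replicate. The between-group difference estimates the transgene's contribution. Then compare V/J usage and the combined abundance of clones over 1%, which may reveal an effect that diversity hides. A buffer group would isolate handling and time.

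Your ELISPOT supports factor IX immunogenicity, but it cannot tell you that removing this response would preserve diversity.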